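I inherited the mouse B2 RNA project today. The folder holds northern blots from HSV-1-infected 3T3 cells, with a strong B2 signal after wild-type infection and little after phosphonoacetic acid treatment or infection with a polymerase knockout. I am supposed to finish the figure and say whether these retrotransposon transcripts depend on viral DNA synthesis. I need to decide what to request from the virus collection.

I should request an ICP4 mutant before claiming dependence. Both existing blocks also slash viral RNA, which might alone explain the faint bands. Without ICP4, replication fails but immediate-early transcription stays abundant. I will compare viral reads per million spike-in reads across all conditions, spiking equal total RNA before ribosomal depletion. If B2 rises in two assays while qPCR shows no genome amplification, replication is dispensable. If B2 stays low, I cannot separate the explanations unless a nonreplicating infection reaches the viral RNA level of an inducing one.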